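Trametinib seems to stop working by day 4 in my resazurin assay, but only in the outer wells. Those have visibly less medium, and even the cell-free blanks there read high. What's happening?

This is almost certainly evaporation. Resazurin added to a smaller remaining volume ends up more concentrated, which raises the signal and mimics lost drug effect. The high cell-free blanks show that you don't need trametinib resistance to explain it.

1. Use only the inner 60 wells of a 96-well plate, and fill the perimeter with 200 to 300 µL of sterile PBS.

2. Culture in 150 to 200 µL, keep the incubator pan full, and put plates away from the door. If you need every well, use a moat plate or a gas-permeable seal designed to limit evaporation.

3. For adherent cells, replace the medium on day 4 with an equal volume of premixed resazurin medium in every well. This evens out the readout, though it can't undo days of concentrated salts and drug.

4. Spread doses, vehicle controls and blanks across the plate, so that position doesn't track with concentration.

On the next run, even blanks and agreement between replicates will confirm the fix. If the second ring still loses volume, refresh medium and drug on day 2 and have the incubator's humidity checked.

For existing data, exclude all outer wells, since blank subtraction won't correct altered growth, and repeat any curve whose controls or top doses sat there.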